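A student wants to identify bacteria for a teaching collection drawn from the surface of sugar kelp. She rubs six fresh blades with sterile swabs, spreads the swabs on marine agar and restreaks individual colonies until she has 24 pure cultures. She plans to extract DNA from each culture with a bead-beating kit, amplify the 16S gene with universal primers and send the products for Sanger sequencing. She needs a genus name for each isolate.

The plan can go ahead unchanged. Swabbing causes trouble when DNA is extracted directly from a seaweed swab, because damaged host cells contribute chloroplast DNA that universal primers amplify. In that case, a detergent–enzyme wash, a slow clearing spin and bead-free extraction of the pelleted bacteria can reduce chloroplast reads. Here the DNA comes from restreaked cultures. Chloroplasts do not multiply on agar, so the host material has been left behind. She should extract and amplify as usual, include a negative control, and compare the trimmed sequences with a curated 16S database.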